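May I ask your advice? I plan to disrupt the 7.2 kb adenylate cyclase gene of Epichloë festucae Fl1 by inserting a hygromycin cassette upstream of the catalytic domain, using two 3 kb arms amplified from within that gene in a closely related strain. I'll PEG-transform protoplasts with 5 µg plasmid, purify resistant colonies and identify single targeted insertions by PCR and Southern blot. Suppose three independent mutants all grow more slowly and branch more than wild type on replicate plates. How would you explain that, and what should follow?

Your method relies on a haploid genome, nuclei that can be purified to a single genotype, and arms similar enough to recombine. Fl1 suits it well. It is a haploid, non-hybrid strain, so you avoid the extra gene copies of hybrid Epichloë, and 3 kb arms from a close relative should be ample. Slight divergence would mainly reduce targeting frequency, while your PCR and Southern blot should reveal remaining wild-type nuclei.

I did consider whether integration could rearrange neighbouring genes. However, both arms lie within the cyclase gene, so the intended crossovers leave its neighbours intact. To mislead you, a similar unintended lesion would have to occur in three independent transformants and escape the Southern blot, which is very unlikely. Residual activity from an interrupted gene is also conceivable, but the cassette separates the catalytic domain from its promoter, and any leakiness would tend to soften the phenotype.

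The likeliest explanation is therefore that losing adenylate cyclase lowers cAMP, and that cAMP signalling, probably through protein kinase A, normally promotes colony extension and restrains branching in Fl1. I would next measure cAMP and test whether supplying it, or a permeable analogue, restores growth and branching. Reintroducing the intact gene with its own promoter should restore both and confirm the assignment. After that, inoculate the host grass with wild-type, mutant and complemented strains to see whether the same pathway restrains branching during symbiosis.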